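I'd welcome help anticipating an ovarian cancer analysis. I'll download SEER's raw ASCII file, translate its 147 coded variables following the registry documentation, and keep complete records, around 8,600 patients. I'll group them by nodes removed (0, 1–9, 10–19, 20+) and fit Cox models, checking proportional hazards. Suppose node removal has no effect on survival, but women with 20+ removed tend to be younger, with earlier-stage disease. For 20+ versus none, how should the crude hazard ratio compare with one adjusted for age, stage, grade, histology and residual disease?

Let's follow one woman from diagnosis. She arrives with an age, a stage and a tumour type that already shape her outlook. If she is young with early disease, she is more likely to have twenty or more nodes removed. By our assumption, removal does nothing for her, but she carries her better prognosis into that group, and the crude model credits it to the operation.

Her survival clock starts before her nodes are counted, so we should ask about the wait. She must live until surgery to join the 20+ group, whereas a woman who dies first lands in the zero group. For that to produce much apparent benefit, we would need many deaths before surgery among our retained records. Ovarian cancer is often diagnosed at or shortly before the operation, and requiring a recorded residual disease status largely selects women who reached it. We would expect a small effect here, provided that a code for no surgery isn't counted as a residual disease measurement.

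In theatre, her surgeon also sees things we don't, such as frailty. Examining more nodes may also reveal hidden spread and move her to a higher stage, which flatters the thoroughly staged group in comparisons within a stage. Either could leave some apparent benefit after adjustment. To prevent the estimate from moving towards one, though, they would have to offset the correction for age and stage, which are strong predictors and are the imbalances we have supposed. A modest leftover is more plausible.

We should therefore expect a crude hazard ratio below one for 20+ versus none, and an adjusted ratio that is higher and close to one. Purely as an illustration, 0.6 might become 0.9 to 1.0, with the actual shift depending on how different the groups are. That movement reflects the removal of confounding, and a small remaining advantage would not establish that taking nodes helps.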